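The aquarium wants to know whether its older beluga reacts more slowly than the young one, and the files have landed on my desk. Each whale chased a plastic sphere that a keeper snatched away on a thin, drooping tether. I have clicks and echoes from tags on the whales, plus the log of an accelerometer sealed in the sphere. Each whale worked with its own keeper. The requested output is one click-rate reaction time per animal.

That droop worries me. Taking it up turns the sphere and jolts the sensor while hardly altering the echo. This could add a tenth of a second, and a keeper who leaves more slack could make a whale look slow.

So I will start each clock from the echoes. I will stack the echo envelopes click by click, converting delay to range as sound speed × delay / 2. Time zero is the tip of the V where closing range becomes opening range, and only sharp, clear tips qualify. Latency is the first subsequent 50 ms bin in which the share of lengthening click intervals exceeds chance, estimated by swapping buzz-start-to-tip delays across 1,000 random trial pairings.

Because stronger tugs tend to hasten large responses, I will compare the whales at similar strengths, using gravity-free RMS acceleration over the 500 ms following the first jolt.

For each keeper, I will measure the sensor's lead and check that the echo stays steady through it. If tips are rounded or responses come by zero, I will also time from the trace's first bend.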